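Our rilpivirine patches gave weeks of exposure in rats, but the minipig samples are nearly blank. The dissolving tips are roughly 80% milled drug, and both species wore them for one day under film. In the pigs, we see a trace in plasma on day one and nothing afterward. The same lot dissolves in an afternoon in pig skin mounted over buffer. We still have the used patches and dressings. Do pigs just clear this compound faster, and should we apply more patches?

Curves like yours arise when tips enter the skin, release a little drug, and come out again with the backing. Heavily loaded, poorly soluble tips may take days to detach in a live minipig, plausibly because its thick, nonsweating skin offers little water. Neither rats nor skin over buffer will reveal that delay, and extra patches will not correct it.

Look for surviving tips on your saved patches, and measure the drug left on them and the dressings. Then compare one, two and three days of wear in live pigs, collecting surface wipes too. A second day can turn negligible delivery into a substantial fraction of the load, although the evidence is limited and animals vary widely. Image insertion if you can, to exclude shallow penetration.

Bleed just before and soon after removal, daily for a week, then weekly. Keep the shortest tolerated wear that gives vanished tips, a plateau in residual drug and continuing exposure.

An intravenous reference settles the clearance question. With AUC as the area under the plasma curve, the absorbed fraction is (patch AUC / load) / (intravenous AUC / intravenous dose).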